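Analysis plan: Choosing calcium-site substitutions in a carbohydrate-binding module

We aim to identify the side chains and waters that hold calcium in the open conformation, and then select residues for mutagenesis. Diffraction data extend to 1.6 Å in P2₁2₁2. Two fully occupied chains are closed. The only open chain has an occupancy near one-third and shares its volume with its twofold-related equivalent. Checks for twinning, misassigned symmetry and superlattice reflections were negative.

Before listing any calcium ligands, we will rebuild the open chain in a threefold supercell, with free-R flags extended to all unmeasured reflections so that REFMAC5 fills in their map terms. This separates the two orientations. In the ordinary map, a mate's carboxylate could pass for a coordinating water and misdirect the mutagenesis.

Provided that packing and symmetry permit alternation along a, we will reindex as (3h, k, l), retaining existing flags. The fully occupied model will contain three translated sets of closed chains and one clash-free open chain. Every building round will end with regeneration of the translated sets, NCS-restrained refinement and geometry validation. Difference peaks retain the original periodicity, so ions and waters will be allocated by coordination chemistry.

Distances will be measured only after we collapse to the original cell, assign 0.33 to the open chain and its solvent, and refine once against the original data. That model will be deposited. Because the supercell map is largely model-derived and the procedure is little tested, residues will be shortlisted only if R-free is satisfactory and their geometry and final difference density support the contact.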